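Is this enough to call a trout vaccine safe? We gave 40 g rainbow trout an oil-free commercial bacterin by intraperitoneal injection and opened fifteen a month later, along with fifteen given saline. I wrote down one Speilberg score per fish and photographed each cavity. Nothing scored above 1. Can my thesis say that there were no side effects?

You can only say that adhesions were absent or minimal at one month. Speilberg counts pigment only at grades 5–6, yet trout develop it without adhesions, even after plain bacterin.

Regrade your photographs for pigmentation and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), checking the fat beneath the injection site. Compare with your saline fish, since injection itself can leave pigment.

These grades still miss fluid and microscopic fibrin, so declare both unassessed. Next time, record distension and fluid, and stain sections with martius scarlet blue. Evidence on frequency is thin, so report your own affected/examined counts.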